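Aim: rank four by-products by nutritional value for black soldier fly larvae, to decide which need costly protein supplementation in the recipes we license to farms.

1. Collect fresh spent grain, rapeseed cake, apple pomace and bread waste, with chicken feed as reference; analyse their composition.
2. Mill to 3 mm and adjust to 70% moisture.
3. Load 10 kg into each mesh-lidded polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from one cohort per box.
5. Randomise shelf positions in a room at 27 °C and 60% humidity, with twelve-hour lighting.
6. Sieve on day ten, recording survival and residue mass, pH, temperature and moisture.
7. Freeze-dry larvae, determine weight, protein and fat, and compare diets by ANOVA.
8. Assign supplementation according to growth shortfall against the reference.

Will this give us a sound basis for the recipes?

Imagine we are one larva among ten thousand in a box of wet feed. We have roughly a gram of food, a reasonable ration, and our neighbours come from the same cohort. Milling reduces differences in access, while randomised shelves deal with room gradients. Equal moisture will not give identical textures, but that is partly a property of the ingredients that farms will also face.

The temperature we feel, however, is that of the feed. Ten kilograms of fermenting material full of active larvae can run roughly ten to twenty degrees above the room. Bread or rapeseed cake may heat quickly, while acidic, fibrous pomace may follow a quite different course. Moderate warmth speeds our growth, but beyond about 40 °C we are likely to feed less and crawl away. A rich diet could therefore produce small larvae because it overheated. By day ten, feeding may have subsided and the residue cooled, so the final temperature reading could miss the episode entirely. Replicate boxes would simply repeat it.

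That matters because step eight treats every shortfall as a need for protein. Larvae held back by heat will not be rescued by it, and neither will those limited by indigestible fibre or rapeseed's defensive compounds. Rapeseed cake is already rich in protein, yet could be assigned the largest supplement. Composition analysis would flag that contradiction, but would not tell us which diets actually respond to supplementation.

As written, I think there is a substantial risk of licensing the wrong recipes, although the extent of heating is uncertain. I would make two changes. First, log temperature continuously within the feed and keep all diets in a similar range, using shallower beds or adjustable cooling. Second, run each by-product with and without added protein at equal dry matter, and assign supplementation from the measured gain. We would then be paying for protein only where the larvae show that they can use it.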